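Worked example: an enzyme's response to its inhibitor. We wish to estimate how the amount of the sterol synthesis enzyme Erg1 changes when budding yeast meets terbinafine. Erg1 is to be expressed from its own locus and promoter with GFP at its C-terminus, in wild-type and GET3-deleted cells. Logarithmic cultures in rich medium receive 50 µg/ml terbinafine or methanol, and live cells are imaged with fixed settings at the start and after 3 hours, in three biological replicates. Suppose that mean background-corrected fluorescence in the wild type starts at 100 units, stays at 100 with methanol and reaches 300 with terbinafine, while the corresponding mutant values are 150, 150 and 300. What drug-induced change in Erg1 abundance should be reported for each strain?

Each Erg1 molecule carries one GFP, so background-corrected fluorescence at fixed settings serves as a relative measure of abundance. The methanol cultures stay at their starting values, which shows that neither the solvent nor three hours of growth shifts the baseline.

We might wonder whether newly made GFP has had time to become fluorescent. Commonly used variants mature in roughly tens of minutes, which is short beside a three-hour treatment, and both strains carry the same tag. The lag could slightly understate the increases, but it would not create them or materially alter the comparison.

Each strain is therefore compared with its own methanol control. For the wild type, 300/100 = 3, and for the mutant, 300/150 = 2. The strains reach the same final level, but the mutant starts 1.5 times higher, so its response is smaller.

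We report that terbinafine raises Erg1 abundance, as estimated by GFP fluorescence, about threefold in the wild type (a 200% increase) and about twofold in GET3-deleted cells (a 100% increase).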